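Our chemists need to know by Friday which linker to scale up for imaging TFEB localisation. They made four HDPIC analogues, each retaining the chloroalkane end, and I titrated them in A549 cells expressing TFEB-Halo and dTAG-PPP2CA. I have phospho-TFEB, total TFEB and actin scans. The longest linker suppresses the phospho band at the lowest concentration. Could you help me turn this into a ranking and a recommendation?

Rank on phospho-TFEB divided by total TFEB, and plot the whole TFEB smear over actin beside it. Chloroalkane bridges can remove TFEB-Halo dose-dependently without dephosphorylating it, so your favourite may simply be the strongest depleter.

Hold the scale-up until a candidate lowers that ratio or shifts the band with active PPP2CA, but not in expression-matched H118Q or dTAG-only cells. If all four merely fade the band, recommend none. Instead, validate TFEB-bromoTAG with non-covalent BDPIC at 100 nM for two hours. Suitable tags vary by target, and this pairing lets PPP2CA dephosphorylate TFEB promptly.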